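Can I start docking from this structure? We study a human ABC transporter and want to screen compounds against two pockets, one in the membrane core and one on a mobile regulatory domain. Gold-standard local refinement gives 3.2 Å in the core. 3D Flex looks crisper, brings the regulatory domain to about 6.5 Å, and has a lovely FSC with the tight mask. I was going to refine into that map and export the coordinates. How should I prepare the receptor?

Docking depends on side-chain positions, so first establish which map can support them. Flex uses one deformation model for both halves and can put matching noise into them. When that noise sits mostly in solvent, your tight mask conceals it. Noise substitution corrects for masking effects and does not settle this question.

Calculate FSCs from the unfiltered half-maps of both jobs, without a mask and then with the same tight mask. Follow the unmasked curves to Nyquist. They should fall and stay near zero. A late shelf or bump confined to Flex suggests overfitting. If both have it, investigate shared causes such as duplicate particles.

If Flex alone is affected, distrust detail from the onset onward. Provided 6.5 Å is clearly coarser than that, filter the map to about 7 Å and fit a predicted regulatory domain with distance restraints. Refine the entire transporter against your conventional map, retaining reference restraints.

If the curve is clean and the density is better, you can refine against Flex to its local resolution, although this does not prove it unbiased. Either way, dock only into the core pocket, since 6.5 Å cannot define side chains in the other.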